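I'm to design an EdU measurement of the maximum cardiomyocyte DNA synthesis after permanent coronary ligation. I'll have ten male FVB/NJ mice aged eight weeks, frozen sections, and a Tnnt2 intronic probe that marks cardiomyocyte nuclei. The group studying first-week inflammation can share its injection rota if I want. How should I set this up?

The usual worry is mistaking an interstitial nucleus for a muscle one, but the nuclear probe takes care of that.

What bothers me more is letting an early process set the calendar for a different one. Anything with a longer lead time then gets measured before it has risen, and seems weak. I remember that the oxidant burst in horse blood peaks after nearly an hour, for unknown reasons, so short recordings suited to other mammals understate it.

The shared rota would be my short recording. EdU labels only around the time of dosing, so I'd report the quiet period before the response as its maximum.

In these mice the cardiomyocyte peak falls around days 12–15, although the evidence is slim, and first-week injections would leave me roughly tenfold low or worse. I'll run my own rota, with 200 µg intraperitoneally each day on days 12–15 and harvest on day 17. I expect just 0.5% of border and 2% of infarct cardiomyocyte nuclei to label, so I'll score the zones separately, aiming for 5,500 and 1,300 nuclei.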